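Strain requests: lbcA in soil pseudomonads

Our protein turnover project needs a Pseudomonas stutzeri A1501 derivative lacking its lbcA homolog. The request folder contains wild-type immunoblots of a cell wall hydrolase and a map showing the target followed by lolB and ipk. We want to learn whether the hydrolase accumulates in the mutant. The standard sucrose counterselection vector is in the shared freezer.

A quick attempt could wrongly label lbcA essential. Our usual in-frame deletion may lower expression of the essential lolB and ipk, so that only wild type survives.

1. Check relatives first, because experience at the locus outweighs our preference for unmarked alleles. The workable P. aeruginosa design is a gentamicin cassette following the operon's direction.
2. Replace the target with aacC1 in that orientation, with its promoter and no terminator, so transcription can continue downstream.
3. Leave lolB's ribosome-binding site and start codon intact, because the message must still be translated.
4. Add gentamicin to the sucrose plates to remove revertants. Check by PCR that neither vector nor intact target remains, because integrants also resist gentamicin.
5. Skip marker excision, because viability may depend on the cassette's promoter.
6. Compare downstream transcripts with the parent's. Promoter rescue is unproven, and the precedent comes from a single strain of another species.
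7. Restore lbcA alone in trans before interpreting the blots, because altered neighbors could also disturb the envelope.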